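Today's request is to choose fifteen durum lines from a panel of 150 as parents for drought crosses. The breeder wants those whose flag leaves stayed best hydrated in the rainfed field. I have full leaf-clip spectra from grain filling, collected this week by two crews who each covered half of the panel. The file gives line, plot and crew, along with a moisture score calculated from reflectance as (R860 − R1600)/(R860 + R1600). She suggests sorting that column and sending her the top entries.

Before sorting, I need to know how each crew held the leaves. If one favoured undersides, its lines could fill my shortlist. That surface reflects more at 860 nm and less at 1600 nm, inflating the score. Tissue structure or composition is the likely cause, especially as the deep water bands at 1400 and 1900 nm make the upper surface look wetter.

Orientation was not logged, so I will fit the PROSPECT leaf model to every spectrum and rank lines on equivalent water thickness. That should be largely indifferent to surface, though the support is too limited to skip checking.

While the leaves are green, I will request labelled scans of both surfaces from a spread of lines. Paired differences will show whether either measure is biased, and by how much relative to the spread among lines. I will also compare both with (fresh mass − dry mass)/area on those leaves.

If fitted thickness passes, it decides the fifteen. If it fails, we rescan the panel on one surface before committing to crosses.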